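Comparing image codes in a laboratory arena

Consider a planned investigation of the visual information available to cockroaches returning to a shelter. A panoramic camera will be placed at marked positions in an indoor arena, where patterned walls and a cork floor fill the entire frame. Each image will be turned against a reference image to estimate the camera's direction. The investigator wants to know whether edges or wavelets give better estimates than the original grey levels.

The original grey levels are the appropriate baseline. Images containing sky call for a second, sky-adjusted baseline, because in simulated tussock scenes blanking the sky can deliver a gain that would otherwise be attributed to feature extraction. Here every pixel belongs to wall or floor, so there is nothing to blank.

Encode the reference and test images in the same way, find the rotation with the least squared difference, and measure its departure from the known direction. For each code, determine how far sideways the camera can move before a tenth of positions give errors beyond 22.5°. Repeat at 0.5, 1, 2 and 4°/px, then with 5° and 10° of pitch and roll and with part of the view blocked. Include several wavelet orientations, as horizontal details tend to do worse than the others in an indoor arena.

Tabulate the results by resolution and condition, and accept edges or wavelets as an improvement wherever they tolerate more displacement than unmodified greyscale.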